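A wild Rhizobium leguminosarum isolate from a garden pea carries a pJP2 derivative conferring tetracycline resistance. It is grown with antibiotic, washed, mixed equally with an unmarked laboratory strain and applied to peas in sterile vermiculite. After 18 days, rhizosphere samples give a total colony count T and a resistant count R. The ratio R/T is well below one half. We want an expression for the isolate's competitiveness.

Measure the fraction r of the isolate that still carries the plasmid on roots. Inoculate it alone, harvest at 18 days, plate without selection and patch at least 100 colonies onto tetracycline. This is necessary because some wild isolates readily lose even vectors stabilised by RK2 par genes.

To see how r enters, let p be the isolate's true final share. Only carriers form resistant colonies, so

R = rpT.

The plates thus reveal only the product rp, and replication cannot separate its factors. Meanwhile,

T − R = (1−p)T + (1−r)pT,

so the supposed competitor count includes the isolate's plasmid-free cells. Equal competitors, starting equally with the isolate fully marked, give an apparent index of

(r/2)/(1−r/2) = r/(2−r).

At half retention, this is one third.

Solving the first equation gives p = R/(rT). The corrected index is [p/(1−p)]/[p₀/(1−p₀)], where p₀ is the true inoculum share. When r approaches one, the correction vanishes.

This estimate assumes that retention is the same alone and in competition. Whenever loss appears, it is better to obtain p directly by identifying the mixture's sensitive colonies with strain-specific PCR.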